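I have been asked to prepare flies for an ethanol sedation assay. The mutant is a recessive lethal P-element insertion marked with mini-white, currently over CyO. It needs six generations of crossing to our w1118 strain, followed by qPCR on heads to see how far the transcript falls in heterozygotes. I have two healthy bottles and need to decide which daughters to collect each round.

I should keep every eye shade, comparing females of equal age. Recombination could release an unlisted second insertion, and my allele might be the paler one. Each shade gets its own line. Once the mothers have laid, I will run PCR with one transposon primer and one flanking primer, keep the positives, and retest when carriers give a single shade. Lethality cannot decide this, since both insertions might kill homozygotes. Nor can qPCR, since a wrong line can overexpress the target while a real heterozygote loses only about a quarter.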